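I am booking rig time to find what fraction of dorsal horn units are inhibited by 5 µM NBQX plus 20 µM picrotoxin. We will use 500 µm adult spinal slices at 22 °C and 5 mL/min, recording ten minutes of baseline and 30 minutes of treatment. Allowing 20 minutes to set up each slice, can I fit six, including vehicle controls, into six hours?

Your timetable depends on a fixed stopping time, and any response slower than that gets recorded as absent. Bacteriologists misidentify slow sulfide-producing Campylobacter in this way, by reading at three days a test strip that would blacken by five.

For that error to arise, the treatment must still be taking effect at the cutoff. It would arise in your slices with 10 µM ZD7288, which can need 70–90 minutes to suppress Ih. That drug calls for 90 minutes, with firing measured in the last five, or an exposure calibrated against the current.

You are using only synaptic blockers, though, and 30 minutes is enough for these under your conditions. Book the six hours, and compare each baseline with minutes 35–40 of its recording.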